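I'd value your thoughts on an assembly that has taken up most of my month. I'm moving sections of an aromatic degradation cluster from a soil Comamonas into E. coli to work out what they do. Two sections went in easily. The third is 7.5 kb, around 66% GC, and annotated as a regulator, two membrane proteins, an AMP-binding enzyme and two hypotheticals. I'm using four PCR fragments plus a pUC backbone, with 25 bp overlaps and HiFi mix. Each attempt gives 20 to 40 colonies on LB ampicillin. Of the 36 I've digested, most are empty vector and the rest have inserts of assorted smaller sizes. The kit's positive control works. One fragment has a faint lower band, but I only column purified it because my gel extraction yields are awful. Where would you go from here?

I'd move to a low copy backbone. My best bet is that this section is toxic in pUC, where high copy number and the lac promoter can give enough membrane protein expression to select for empty vectors and deletions. Try a pSC101 origin, or p15A if that's what you have, ideally with terminators flanking the insert. Use DH10B or NEB Stable at 30 °C, and pick the small colonies that appear on day two.

Check by BLAST whether the AMP-binding enzyme is a CoA ligase and either membrane protein an acid importer. Even uninduced, that pair may turn traces of aromatic acids in LB into thioesters E. coli can't use, draining its CoA. That's only a possibility here, so test it by omitting each gene in turn. If they only clone separately, add the cluster's thioester-consuming enzymes to the same plasmid to free the CoA. Defined medium might also help.

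The next suspect is that faint band, because a short product carrying both overlaps competes with the correct fragment. Try an annealing gradient with 3% DMSO or GC enhancer. If it persists, stab the correct band with a tip and reamplify for 15 to 20 cycles, which avoids gel extraction. Also check the overlaps for hairpins and similarity to one another, since both encourage misassembly at 66% GC, and move any poor ones.

The empty vectors are probably carried over template or uncut plasmid. Amplify the backbone from under 1 ng, treat it with DpnI, and include a backbone only control. Assemble about 0.05 pmol of each piece for an hour at 50 °C, then screen by colony PCR across the junctions.

While preparing that, send four to six of your smaller clones for whole plasmid sequencing, which is the quickest way to distinguish the causes. The same truncated fragment recurring with its primer ends intact implicates the PCR. Skipped fragments with joins at the overlaps suggest misassembly, while varied deletions disrupting the same gene, or either of that pair, suggest toxicity. You can also PCR across each junction directly from a diluted assembly reaction to see whether one never forms.

If it still resists, clone it as two halves split between genes, on compatible plasmids, keeping the suspected importer and ligase in separate strains at first. That simplifies the assembly and locates the troublesome region, which can then go into a single copy BAC or behind an arabinose promoter repressed with 0.2% glucose. You'll want those subclones for assigning functions anyway.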